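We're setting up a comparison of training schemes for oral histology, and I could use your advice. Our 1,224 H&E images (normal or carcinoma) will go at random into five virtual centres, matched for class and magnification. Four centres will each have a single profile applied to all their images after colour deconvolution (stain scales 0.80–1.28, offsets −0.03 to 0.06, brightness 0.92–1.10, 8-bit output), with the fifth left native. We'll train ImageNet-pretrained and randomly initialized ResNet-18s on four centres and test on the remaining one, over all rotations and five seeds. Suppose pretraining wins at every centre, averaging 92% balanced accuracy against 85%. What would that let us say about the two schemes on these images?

Balanced accuracy responds to any image feature that predicts the label, whether tissue architecture, colour or slide identity. The first question is therefore whether the applied profiles could create the gap. Each profile covers both classes, and centres are matched for class and magnification, so the profile carries no label information. Clipping at 8 bits could erase some pale detail, but these moderate changes should leave nuclei and architecture largely intact. If the advantage arose only from tolerating altered test images, it should fade at the native centre, yet pretraining wins there too.

Related images are a more substantial concern. Random allocation can put fields from one patient or slide in both training and test sets, allowing recognition of the specimen to substitute for recognition of carcinoma. Even without transferable diagnostic learning, both models could then score well above chance. Both receive identical splits, so the comparison on this collection remains fair, although the absolute scores and the size of the gap may not carry over to new patients. That claim would require splitting by patient.

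Finally, a randomly initialized network usually converges more slowly, and a short schedule could widen the gap. Training curves would reveal this. With only about 980 training images per rotation, however, a seven-point benefit from pretrained features is entirely plausible even after convergence.

The result would support the straightforward conclusion: on these images, with this training budget and these simulated colour shifts, ImageNet pretraining gives better held-out classification than random initialization, by about seven points on average and at every virtual centre. It is the scheme to prefer here. The result would not by itself show that greater stain robustness is the reason, or predict performance at real hospitals, because all five centres are drawn from the same collection.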